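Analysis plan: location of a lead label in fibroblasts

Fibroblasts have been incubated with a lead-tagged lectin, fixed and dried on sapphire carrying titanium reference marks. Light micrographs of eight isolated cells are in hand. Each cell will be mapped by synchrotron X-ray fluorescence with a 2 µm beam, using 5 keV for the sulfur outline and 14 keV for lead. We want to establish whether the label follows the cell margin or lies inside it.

Every cell will be mapped at 14 keV first and at 5 keV last. Fixation and drying do not guarantee stability, and a cell can contract under the lower energy. Lead mapped afterwards could then fall inside the recorded outline despite remaining on the surface. Registration on titanium would remove drift but leave this error intact.

1. We will set focus and the minimum useful dwell on expendable cells. Because reports of contraction are inconsistent, we will also scan one twice at 5 keV and look for movement of its margin.
2. We will collect all lead maps with full spectra, followed by the outlines and fresh micrographs.
3. We will inspect for changed dimensions and distortion along the slow scan axis.
4. After fitting and registration, we will compare each outline with zinc from the first scan. A mismatch beyond about 2 µm means the zinc map or initial micrograph supplies the boundary.
5. Pb Mα overlaps S Kα, so we will subtract a Pb Lα map scaled using a sulfur-free lead standard. Where the maps do not align, we will outline with phosphorus instead.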